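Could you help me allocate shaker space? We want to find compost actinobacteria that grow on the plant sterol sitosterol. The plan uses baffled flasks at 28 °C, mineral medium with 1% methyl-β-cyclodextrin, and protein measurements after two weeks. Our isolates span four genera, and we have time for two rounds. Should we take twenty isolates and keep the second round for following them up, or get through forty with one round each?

What strikes me is that very different organisms will all be judged on one recipe. Whenever that happens, the result partly measures how well the recipe suits each candidate, and capable ones can fall below detection. People hunting new RNA-making enzymes meet this when they use the standard enzyme's mildly alkaline buffer, in which those that prefer slight acidity look feeble.

Your equivalent of that buffer is the cyclodextrin, and the risk is throwing away good isolates. With cholesterol, some actinobacteria need it, others need tyloxapol instead, and others grow unaided. Nobody has established why. The requirement belongs to the particular strain and steroid, and cannot be read from solubility or from growth on another steroid. For sitosterol this is a suspicion, which your second round can test.

So take twenty, and retest every negative both with no carrier and with 0.05–0.5% tyloxapol, keeping sitosterol at 0.5–1 mM. Use carrier levels that each isolate tolerates on a familiar substrate. Give each condition an inoculated sterol-free flask and an uninoculated sterol flask, and extract whole cultures to measure removal. Keep any isolate that reproducibly gains protein and removes sitosterol under even one of the three deliveries.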